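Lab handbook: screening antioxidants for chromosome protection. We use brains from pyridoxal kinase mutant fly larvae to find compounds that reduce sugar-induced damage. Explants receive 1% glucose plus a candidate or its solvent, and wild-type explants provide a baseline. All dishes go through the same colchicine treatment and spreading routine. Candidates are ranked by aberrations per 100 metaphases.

This screen combines the mutation with glucose, a pairing that leaves about 40% of mitotic cells with spindles after standard colchicine. Wild type arrests normally, so a shared routine can yield fewer usable spreads from mutants.

1. Dissolve tyrosine in warm 0.7% NaCl, cool, and add fetal bovine serum to 10%, giving 1.7 mM tyrosine. Warming overcomes its poor solubility.
2. Use this medium in every dish throughout four hours at 25°C, because tyrosine roughly halves spindle survival.
3. Add 10 µM colchicine for the final 90 minutes. Keep this schedule, since harsher treatment is untested.
4. Restrict pyridoxal phosphate to a rescue control. It aids arrest but prevents breaks, which could hide a candidate's protection.
5. Look for anaphases and stain spare brains for tubulin, since some spindles persist and candidates might alter arrest themselves.
6. Include glucose-treated mutants with solvent but no tyrosine. Tyrosine appears to leave breakage alone, but the evidence is limited.
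7. Score about 800 metaphases across at least eight brains per condition, so that rankings account for variation between brains.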